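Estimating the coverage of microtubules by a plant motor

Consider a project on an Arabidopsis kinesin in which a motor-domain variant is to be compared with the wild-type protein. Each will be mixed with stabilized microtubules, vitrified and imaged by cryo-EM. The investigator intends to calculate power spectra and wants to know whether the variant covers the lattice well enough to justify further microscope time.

The customary approach is to treat the strength of the 80 Å layer line as a measure of bound motor. However, the line also depends on order, so it ranks occupancy fairly only among similarly ordered samples. Monomeric human kinesin-1 N255K gives a weaker line than wild type, yet looks comparably decorated when aligned segments are summed. No numbers support that likeness, and it is unknown whether plant kinesins share the behavior. Check it directly before altering a sample.

1. Image the variant, wild-type decorated microtubules and bare microtubules under similar conditions, using existing images where possible.
2. Exclude disrupted microtubules and align segments from the rest.
3. Sum the same number of segments from each specimen and compare the density outside the wall. This is the deciding comparison, although mobile heads can look faint even here.
4. Centrifuge the variant with and without microtubules in the sample's buffer and nucleotide. A motor that binds pellets with microtubules and otherwise stays in the supernatant. This demonstrates binding in solution, which may differ from coverage on a grid, where evaporation concentrates the buffer.
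5. If density is low but the motor binds, revisit grid preparation. Diluting about 5- to 10-fold into water before freezing, with any nucleotide held at 2 mM, may help, though the support for this is anecdotal.

Why can a coated microtubule give a weak line? Heads reinforce the signal only to the extent that their density repeats regularly. For N255K, the probable explanation is that attached heads move or point in different directions, although lattice damage or somewhat lower occupancy could play a part.

If the variant's summed density is close to wild type, keep it despite a weak line, examine the heads and lattice for disorder, and budget for a map of limited resolution.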